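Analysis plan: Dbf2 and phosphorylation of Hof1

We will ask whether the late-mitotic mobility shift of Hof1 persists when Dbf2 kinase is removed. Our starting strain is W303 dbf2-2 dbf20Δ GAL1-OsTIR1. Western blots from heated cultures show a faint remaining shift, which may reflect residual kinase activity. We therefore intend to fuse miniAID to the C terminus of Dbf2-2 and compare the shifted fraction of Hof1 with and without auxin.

Strain construction will begin with CDC14-TAB6-1, confirmed by sequencing. Direct tagging is ruled out because either one or three miniAID repeats kill dbf2-2 dbf20Δ cells, even without galactose or auxin. The dominant bypass loosens nucleolar anchoring of Cdc14, a step downstream of Dbf2, and keeps tagged cells viable.

We will then integrate 3×miniAID-kanMX, select on YPD with G418 at 25°C, and verify that the dbf2-2 mutations remain. Clones will qualify if, at 30°C, they grow on YPD and on 2% raffinose with 1% galactose, but fail on the latter with 0.25 mM indoleacetic acid. The untagged parent must grow on all three.

A western time course of Dbf2-2 will fix the harvest time, since failed growth does not prove complete depletion. Any added heating will be piloted separately.

Deregulated Cdc14 could itself change Hof1 phosphorylation, so every control will carry the bypass, with temperature, sugar, auxin and cell-cycle stage matched. We will record budding, DNA content and lysis, because depleted cells may rebud instead of arresting uniformly.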